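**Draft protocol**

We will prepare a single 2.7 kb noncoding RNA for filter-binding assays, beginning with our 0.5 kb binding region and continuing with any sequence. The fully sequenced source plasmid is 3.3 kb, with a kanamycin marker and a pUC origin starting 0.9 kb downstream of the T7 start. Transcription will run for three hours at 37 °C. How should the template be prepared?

**Comments**

An inaccurate map is the common fear, but this plasmid is fully sequenced. The risk lies in "any sequence", which invites using whatever comes next. Even correctly sequenced DNA can have unlisted effects on the enzyme copying it.

Continuing into this backbone would send T7 polymerase through the pUC origin, which can end about half of transcripts, probably via a terminator-like stretch. The proportion here is untested, but truncated RNAs would retain the binding region, so you would credit a mixture's behaviour to the long RNA. Get the length without transcribing the origin:

1. Clone at least 1.8 kb of origin-free DNA just after the binding region.
2. Confirm that the construct has a single T7 promoter.
3. End the template at 2.7 kb, before the origin, by digestion or PCR.
4. Screen a small DNase-treated reaction on a denaturing gel for stops in the added DNA.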